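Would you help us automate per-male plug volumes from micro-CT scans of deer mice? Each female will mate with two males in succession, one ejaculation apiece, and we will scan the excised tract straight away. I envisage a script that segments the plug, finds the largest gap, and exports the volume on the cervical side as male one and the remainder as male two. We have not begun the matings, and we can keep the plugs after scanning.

That script could report precise volumes under the wrong males' names. In bank voles, the cervical piece of a split mixed plug contains both males' protein, while the rear piece contains only male two's. Plugs with no gap can be mixed as well. My own view is that the deposits stick together and later give way at some other point. Deer mice need not match voles, so establish origin before coding any rule about position. Here is how I would go about it.

1. Have the script export fragment volumes, locations and totals, leaving ownership blank.

2. Give one male in each pair food with half its lysine carbon-13 labelled for at least 40 days, and the other a matched unlabelled food. Check in single matings that labelling is complete.

3. After scanning, digest samples from both ends of each plug or fragment with trypsin. By mass spectrometry, measure heavy (H) and light (L) signals for an abundant single-lysine plug peptide. Calculate the labelled male's share as H / [0.5(H + L)] and compare other peptides. This is a share of sampled protein, so don't use it to divide voxels.

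4. Assign volume directly where a plug proves to be one male's. For mixed plugs, return missing values for both males, report how many there are, and keep them for retention analyses.

5. Scan and weigh plugs from single matings after at least seven days' rest. If seminal vesicle mass predicts their size, use it as an index. Neither measure reconstructs contributions to a mixed plug.

Should you have to start unlabelled, run the analysis once with positional assignments and once without split plugs. List the exclusions and flag retention as unconfirmed. That filter is of uncertain value and passes intact mixtures, but it is a cheap first try. If the answers differ, move to labelling or single matings.

For now, build the segmentation and make confirmed origin a required input for any per-male volume.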